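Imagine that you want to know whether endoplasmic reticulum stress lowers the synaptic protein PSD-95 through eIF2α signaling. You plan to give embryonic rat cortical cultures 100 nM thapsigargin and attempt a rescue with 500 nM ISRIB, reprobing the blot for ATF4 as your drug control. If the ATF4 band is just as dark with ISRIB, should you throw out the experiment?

Hold on to it. In these neurons, at these doses, ISRIB gets some protein synthesis going again while ATF4 barely budges, although a PERK inhibitor would bring it down. Your control can therefore say no when the answer is yes.

This varies among labs, so test your own cells. Take sister wells with vehicle, stress, and stress plus ISRIB, and measure ATF4 in one set and new protein, say by homopropargylglycine labeling, in the other. If synthesis comes partway back, count the drug as active and interpret PSD-95 against that partial rescue.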